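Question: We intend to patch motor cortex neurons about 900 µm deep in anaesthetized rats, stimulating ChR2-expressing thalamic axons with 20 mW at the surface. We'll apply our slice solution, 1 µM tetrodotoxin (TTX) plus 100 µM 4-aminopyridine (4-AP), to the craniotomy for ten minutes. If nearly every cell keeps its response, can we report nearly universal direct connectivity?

Best answer: Your conclusion relies on a block validated in thin, bathed tissue working in an intact organ. When delivery changes that much, surviving a treatment may simply mean never having received enough of it. Here deep relay neurons might still be firing, encouraged by 4-AP, so you could greatly overcount direct connections.

In living mouse motor cortex, the working topical concentration of TTX is 1 mM. With about 20 mW of light, that alone removes indirect responses and preserves direct ones, making 4-AP unnecessary. Since the difference from slices is unexplained, and your rat cells lie deep, I only suspect that the same will hold for you.

Check by applying 1 mM TTX by itself. Require the loss of current-evoked spikes at your recording depth, then see whether a known direct pathway still responds. If it doesn't, investigate light delivery and expression first, and consider 4-AP afterwards. If it does, classify about 15 cells this way and derive your own latency cutoff for drug-free recordings, because dimmer light at depth may push it beyond the roughly 5 ms used in mice.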